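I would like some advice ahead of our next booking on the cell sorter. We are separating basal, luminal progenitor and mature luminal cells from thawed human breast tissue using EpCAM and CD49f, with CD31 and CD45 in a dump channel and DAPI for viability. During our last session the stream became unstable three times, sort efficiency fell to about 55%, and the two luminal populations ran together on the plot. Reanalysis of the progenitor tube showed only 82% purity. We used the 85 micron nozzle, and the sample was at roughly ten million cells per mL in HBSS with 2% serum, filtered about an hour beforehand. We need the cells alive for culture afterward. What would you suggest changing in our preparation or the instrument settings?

I'd switch to the 100 micron nozzle at about 20 psi and tackle clumping. DNA from dying thawed cells probably caused partial clogs, which could explain all your symptoms.

1. After dissociation, treat with DNase I at 100 µg/mL for five to ten minutes in HBSS containing calcium and magnesium. Keep some in the sort buffer, without EDTA, which inhibits it.
2. Dilute to 3 to 5 million cells per mL, keep them cold, and pass small aliquots through a 35 to 40 micron strainer immediately before loading.
3. Check the drop delay, and repeat after any clog. Use purity mode at roughly 2,000 to 3,000 events per second, aiming for efficiency above 80%.
4. Gate singlets on both forward and side scatter, since doublets can bridge populations.
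5. Titrate CD49f on a bright fluorophore such as PE or APC, because it separates the two luminal populations. Check compensation, include a fluorescence-minus-one control, and leave a gap between gates.
6. Collect into coated tubes containing cold medium with serum, and plate with 10 µM Y-27632.

Reanalyze a small test sort first, gating on live cells. Contaminants just outside the gate suggest poor resolution, whereas distant ones suggest doublets or incorrect drop delay. If clogs persist, try the 130 micron nozzle. If purity stays low, sort for yield and then again for purity, accepting some cell loss.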